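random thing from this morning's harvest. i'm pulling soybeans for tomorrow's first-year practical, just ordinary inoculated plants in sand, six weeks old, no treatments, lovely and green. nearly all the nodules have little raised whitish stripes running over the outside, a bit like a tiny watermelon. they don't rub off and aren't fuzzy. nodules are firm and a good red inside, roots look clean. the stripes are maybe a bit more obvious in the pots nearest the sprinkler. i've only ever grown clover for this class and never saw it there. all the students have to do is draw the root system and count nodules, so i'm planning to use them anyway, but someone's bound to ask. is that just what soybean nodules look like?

Yes, that's normal for soybean. The stripes are lenticels, ridges of loosely packed cells that let oxygen into the nodule. They get more prominent in wet conditions, which fits your pots near the sprinkler. Clover makes a different, elongated type of nodule without these ridges, so you wouldn't have seen them before.

Firm nodules with red centres on green plants are just what you want, so go ahead and use them. You can tell the students the stripes are air vents, since the bacteria need oxygen to power nitrogen fixation. Put out a hand lens and a freshly halved nodule to show the red leghaemoglobin that carries that oxygen, and keep the roots bagged in damp paper in the fridge overnight.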